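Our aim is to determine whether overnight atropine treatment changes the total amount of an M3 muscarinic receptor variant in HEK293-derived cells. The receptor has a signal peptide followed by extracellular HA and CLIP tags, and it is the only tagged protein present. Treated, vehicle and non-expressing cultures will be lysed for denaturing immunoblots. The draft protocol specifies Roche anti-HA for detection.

Detection will be changed to the CLIP-reactive anti-SNAP antiserum from NEB, which reveals both mature and immature receptor. Roche anti-HA fails to show this construct's mature, N-glycosylated form in these cells, so it would report atropine's effect on only the minor, faster band.

We will exclude bands found in non-expressing cultures and test both receptor bands for linearity by serial dilution. If they pass, we will try their background-subtracted sum divided by the loading signal as our estimate. Otherwise, we will measure specific [3H]QNB radioligand binding in membranes washed free of atropine.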